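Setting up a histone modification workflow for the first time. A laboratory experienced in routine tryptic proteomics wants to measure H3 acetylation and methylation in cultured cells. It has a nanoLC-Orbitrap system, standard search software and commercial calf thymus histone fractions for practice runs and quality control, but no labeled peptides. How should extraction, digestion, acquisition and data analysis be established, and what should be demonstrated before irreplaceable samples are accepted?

I would use acid extraction, propionylation and trypsin, with label-free quantification. Trypsin alone cuts H3 tails into tiny, inconsistent pieces, whereas blocking lysines restricts cleavage to arginine. Labeled peptides are unnecessary for relative comparisons.

1. Practice on 10 to 20 µg of calf histone (total or arginine-rich). The arginine-rich fraction can be mostly H4, H2A and H2B, so weak H3 signals need not mean a failed digest. Lots may differ, so check yours by LC-MS/MS and a 15% gel or blot against purified H3, and use total histone or purified calf H3 if there is too little. Then extract expendable cells, since calf material cannot test that step.

2. Isolate nuclei from 2 to 5 million cells with protease inhibitors and 10 mM sodium butyrate. Extract in 0.2 M sulfuric acid for two hours on ice, precipitate with 25 to 33% TCA, wash with acetone and check on a gel.

3. Propionylate twice with fresh propionic anhydride in acetonitrile (1:3), keeping the pH near 8. Digest overnight with trypsin at 1:20, propionylate twice more to cap the new N-termini, and desalt.

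4. Inject 200 to 500 ng on a 60 minute gradient starting near 2% acetonitrile. Establish retention times by DDA, with MS1 resolution of at least 60,000, then use DIA to quantify coeluting positional isomers from their fragments.

5. Search a histone database with ArgC specificity, fixed N-terminal propionylation and variable lysine propionyl, acetyl, methyl plus propionyl, dimethyl and trimethyl. Acetyl and trimethyl differ by only 0.036 Da, so use 10 ppm or tighter. Quantify in Skyline or EpiProfile, expressing each form as a fraction of its peptide family. These fractions are not true occupancies, because ionization efficiencies differ.

Before accepting precious samples, demonstrate over 95% derivatization, a linear dilution response, negligible carryover and CVs below about 20% for the main marks across independent preparations on three days. Confirm that an HDAC inhibitor raises acetylation and an EZH2 inhibitor lowers H3K27me3, using realistic cell numbers. Afterward, randomize samples and include the same calf lot and pooled cell controls in every batch.

H3K4me2 and H3K4me3 peptides are easily lost during desalting and trapping. If they matter, use phenyl isocyanate for the post-digestion capping to improve retention.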